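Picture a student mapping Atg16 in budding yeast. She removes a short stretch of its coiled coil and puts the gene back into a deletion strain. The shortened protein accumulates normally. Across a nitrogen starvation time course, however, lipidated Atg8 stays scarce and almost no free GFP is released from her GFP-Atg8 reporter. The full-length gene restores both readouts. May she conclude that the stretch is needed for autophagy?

Ask yourselves when a small deletion in this family would mislead us. Mammalian ATG16L1 ends in a ring of seven WD40 repeats. Take out one, and the damaged ring can shut down LC3 lipidation, even preventing FIP200 from binding a site you never touched. Take away the whole ring and the cell does better, although it may respond hours late and degrade little protein at rest. A single stimulated sample can hide both defects. The evidence is narrow and laboratories disagree, so with the mammalian protein you would check both deletions yourselves.

Now, which organism is she using? Budding yeast Atg16 has no WD40 domain. She cannot have left a broken propeller behind, and she has no whole-propeller control to build.

So she proceeds normally. For each lane, she divides free GFP by the sum of free GFP and GFP-Atg8, then compares strains across independent cultures. With normal protein abundance and a working full-length rescue, her conclusion is sound. That stretch is needed for normal starvation-induced autophagy.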